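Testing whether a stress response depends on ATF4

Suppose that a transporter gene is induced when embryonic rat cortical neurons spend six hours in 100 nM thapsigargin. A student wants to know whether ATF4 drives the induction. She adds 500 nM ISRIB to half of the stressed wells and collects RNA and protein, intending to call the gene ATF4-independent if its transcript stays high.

That inference requires ATF4 to fall. Although ISRIB suppresses it in HEK293 and neighboring non-neuronal cells, these neurons can retain nearly all their ATF4 while general translation partly recovers. The student should add stressed wells containing the PERK inhibitor GSK2606414 at 2 µM, which does lower neuronal ATF4, and blot both treatments before interpreting any transcript. She should judge ISRIB's activity separately, by homopropargylglycine labeling of new neuronal protein. Evidence for this separation is limited and laboratories disagree, so she needs both measurements from her own cultures.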